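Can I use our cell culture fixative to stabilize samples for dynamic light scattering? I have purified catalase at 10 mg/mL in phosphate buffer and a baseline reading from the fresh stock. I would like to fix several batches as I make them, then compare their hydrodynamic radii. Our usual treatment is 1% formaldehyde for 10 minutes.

**Best answer:** That is enough to clump purified protein, and light scattering weights large particles so heavily that your radii could be badly inflated. Use 1 mM fresh BS³ in amine-free buffer near pH 7.4 for 30 minutes, then add Tris, pH 8, to 20-50 mM. Overall shape usually survives 1-10 mM for up to an hour. If formaldehyde is your only option, stay at 0.1% for 10-20 minutes and quench with 500 mM Tris, pH 8. This guidance comes from X-ray scattering on few proteins, so measure an untreated aliquot alongside and reject treatments that introduce larger particles.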